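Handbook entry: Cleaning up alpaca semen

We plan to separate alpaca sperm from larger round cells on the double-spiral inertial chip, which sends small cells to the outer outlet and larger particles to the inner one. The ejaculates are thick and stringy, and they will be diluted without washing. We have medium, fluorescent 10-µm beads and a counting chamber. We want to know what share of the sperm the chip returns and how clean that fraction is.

Good sperm recovery can hide a failed separation. When unwashed, highly viscous human semen goes through a double spiral, even diluted 50-fold, the sperm focus normally, but most 10-µm beads shift outward and leave with them on the first pass. Recirculating the sperm fraction restores separation after one or two poor passes, and four remove nearly all the beads.

Why do the beads move? Gel-like material may push them off the inner wall until it is broken up and discarded, or the whole fluid may stay viscoelastic until shear or time weakens it. Neither explanation is confirmed, and you needn't choose, because recirculation helps under both.

The evidence comes from human semen, so for alpaca, check for the problem and treat the remedy as something to try.

1. Spike beads into plain medium and into a spare aliquot of your thickest semen at working dilution. The medium shows what the chip does without seminal fluid.
2. Run each once at the same flow, so that only the fluid differs.
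3. Multiply bead concentration by volume at each outlet, and calculate outer beads ÷ (outer + inner beads). A much larger fraction with semen reveals the problem. Count sperm too, to confirm that they go outward.
4. If the problem appears, prepare 50 mL of a 50-fold dilution. In the design used for human semen, four passes leave about 3 mL, and what remains must exceed your dead volume.
5. Run at that design's 2 mL/min per channel, discard the inner output and reload the outer output. Complete four passes, because stopping after a poor first or second pass would miss any recovery.
6. Divide the final bead and sperm totals by the totals loaded. These ratios give carryover and recovery separately.

Adopt the four-pass routine for alpaca if it clears the beads while keeping the sperm you need.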